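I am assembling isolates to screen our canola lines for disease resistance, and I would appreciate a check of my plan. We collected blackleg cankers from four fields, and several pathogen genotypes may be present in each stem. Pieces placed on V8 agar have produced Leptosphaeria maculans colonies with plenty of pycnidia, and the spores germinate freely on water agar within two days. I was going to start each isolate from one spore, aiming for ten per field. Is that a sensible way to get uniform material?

Yes, go ahead with single spores. They become a bottleneck with clubroot, whose pathogen grows only in living roots and seldom establishes from one spore. There it pays to start from all the spores in one washed host cell and then verify purity. Your fungus germinates and grows on agar, so you can see that a spore is alive before choosing it, and it need not infect a plant to survive.

1. Suspend the ooze from one pycnidium in sterile water and spread a dilute sample on water agar.
2. After a day or two, use a microscope to find a germinated spore lying well away from any others.
3. Cut it out and transfer it to fresh V8 agar. If a neighbour might have come along, repeat the isolation from the new colony.
4. Record the field and stem, and store a stock early.
5. Test each isolate on lines with known resistance genes, alongside a susceptible control.

Draw your ten isolates from different stems where possible, since one isolate cannot represent a field.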